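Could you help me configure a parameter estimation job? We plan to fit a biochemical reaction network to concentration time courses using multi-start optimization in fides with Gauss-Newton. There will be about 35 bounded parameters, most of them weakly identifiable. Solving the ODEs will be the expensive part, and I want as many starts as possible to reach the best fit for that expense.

Set fides to solve each trust-region subproblem in the two-dimensional plane spanned by the gradient and the Newton direction. Solving it exactly is tempting when integration dominates the bill, but on networks like yours it usually buys fewer successful starts per gradient evaluation.

Since labs report differing results, give both solvers the same hundred or so starts and identical settings. Count finishes within two negative log-likelihood units of the best pooled value, both outright and per gradient evaluation. Continue with the plane unless the exact solver plainly beats it.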